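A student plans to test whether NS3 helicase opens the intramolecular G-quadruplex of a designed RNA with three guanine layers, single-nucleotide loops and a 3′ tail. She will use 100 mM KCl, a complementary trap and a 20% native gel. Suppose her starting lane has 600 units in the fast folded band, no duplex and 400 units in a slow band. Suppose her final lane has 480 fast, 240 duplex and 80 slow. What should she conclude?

**Question 1. Why can't she take the new duplex as her answer?**

This RNA forms an intramolecular quadruplex, assigned to the fast band, and an intermolecular one, assigned to the slow band. A strand released from either pairs with the trap to make an identical product. When NS3 acts on this design in potassium, substantial duplex forms and the intermolecular band fades, with no measurable decrease in the intramolecular band. Calculating 240/(240 + 480) would give her 33% "unfolding" of a species that need not have declined at all. Nor would subtracting a no-enzyme blank rescue the figure, because the helicase takes apart more of the intermolecular form than the trap manages by itself.

**Question 2. What calculation should she make?**

She should first check band positions against folded RNA without protein and a duplex marker. Next she adds up all RNA in each lane, including the slow band, which gives 1,000 and 800 units for the supposed readings. She then divides each band by its own lane's total. The fast band goes from 0.60 to 0.60, duplex from zero to 0.30, and the slow band from 0.40 to 0.10.

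Net intramolecular unfolding is the starting fast-band fraction minus the final one, which is zero. She should treat trap-only lanes identically, since only a loss beyond theirs can be credited to NS3. Finally, she compares duplex gain with fast-band loss across repeats. A consistently larger gain means another species is supplying product.

**Question 3. How should she word such a result?**

The enzyme would clearly be active if it produced more duplex than trap alone. A steady fast band would not prove that the fold never opens, because it could close again before capture or be restocked by strands from the intermolecular form. The same wording covers these possibilities. She should describe the slow band's decline and state that there was no detectable net intramolecular unfolding.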